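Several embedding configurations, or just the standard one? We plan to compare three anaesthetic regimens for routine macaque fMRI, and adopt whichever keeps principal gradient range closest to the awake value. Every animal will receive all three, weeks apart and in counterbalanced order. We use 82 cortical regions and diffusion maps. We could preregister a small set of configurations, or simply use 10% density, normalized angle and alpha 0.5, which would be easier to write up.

Best answer: People will ask about drug carryover, but your spacing and counterbalancing deal with it. What catches my eye is that you will reward a lack of difference, as judged after aggressive filtering. Any filter that blurs conditions together can make a poor candidate look harmless.

Your filter would be the standard configuration. It reduces each region to its eight or so strongest links and then evens out the affinities between regions. Weaker links may well be changing with state. That loss of contrast is probably why this configuration can fail to detect anaesthetic contraction, though the mechanism hasn't been demonstrated. You could adopt a regimen as "awake-like" when it substantially narrows the gradient.

So preregister the set, and make kernel and density the things that differ within it. Cosine, or a density of 50–90%, can uncover contraction that the defaults pass over. Moving alpha between 0.1 and 0.9 does little, so agreement across alphas would be false reassurance.

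I would name cosine at 10% with alpha 0.5 as primary, a reasonable choice on thin evidence, and accompany it with normalized angle at 10%, 50% and 90%. Sparse cosine graphs sometimes break into pieces and give inflated ranges, so check each one and, if necessary, raise density for the whole dataset. Rank the regimens separately under each configuration, show every standardized effect size, and see whether your favourite stays closest to wakefulness throughout.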